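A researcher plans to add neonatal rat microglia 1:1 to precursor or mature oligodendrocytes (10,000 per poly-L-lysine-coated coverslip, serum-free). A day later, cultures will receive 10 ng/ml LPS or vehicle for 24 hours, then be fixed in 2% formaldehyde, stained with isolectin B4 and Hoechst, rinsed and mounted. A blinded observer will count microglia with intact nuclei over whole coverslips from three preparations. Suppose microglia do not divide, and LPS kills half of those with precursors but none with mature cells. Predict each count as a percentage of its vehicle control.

Let's start with what we count, which is an attached, lectin-positive cell with an intact nucleus. We add about 10,000 microglia per coverslip, and some number N would remain countable after vehicle treatment. With no division, nothing replaces a lost cell. Plating losses and baseline death in serum-free medium are covered by comparing each co-culture with its own vehicle control.

Now, could LPS make living microglia let go, so that we mistake detachment for death? To turn 50% into 40%, it would have to remove a fifth of the survivors beyond any loss in vehicle. But microglia adhere strongly, they have had a day to settle on poly-L-lysine, and LPS generally leaves them spread and firmly attached. We also fix before staining and rinsing. A few may be lost, but selective detachment on that scale is unlikely. The mature co-cultures give us a useful check, since a general loss of adhesion would lower their count too.

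Could we instead count dead cells as living? Isolectin B4 can still bind a corpse, so lectin alone might hide some killing. However, we also require an intact nucleus. Dead microglia will mostly have condensed or fragmented nuclei, have detached, or have been engulfed, and each outcome removes them from our tally. Only cells caught very early in death would slip through, and they should be a small fraction after 24 hours. Counting whole coverslips also means that migration or clustering cannot move cells out of our sample.

So we predict N/2 divided by N with precursors, or about 50% of vehicle control. With mature oligodendrocytes we predict N divided by N, or about 100% of vehicle control.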